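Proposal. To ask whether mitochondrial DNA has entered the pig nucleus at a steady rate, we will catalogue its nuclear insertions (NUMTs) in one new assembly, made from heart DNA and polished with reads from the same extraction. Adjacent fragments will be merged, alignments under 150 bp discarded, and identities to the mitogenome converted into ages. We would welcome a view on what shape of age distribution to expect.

Review. I can't predict the true shape, but I can name one way in which yours may depart from it. The measurement is the difference between two related sequences, one of them hugely overrepresented in the data used to reconstruct the other. In that arrangement, error correction may treat real differences as mistakes and remove them.

Heart is rich in mitochondria, so each insertion will be heavily outnumbered by the very sequence it is measured against. I would expect most ages to be unaffected, but a few old loci could move into the youngest bins. Where those bins are sparse, this would suggest a recent burst that never occurred.

The shift can be large. A pig NUMT that is really about 90% identical can be assembled at its proper site with 98% identity, and so be dated at roughly a fifth of its age. Replacement by true mitochondrial sequence is the likely, but unproven, reason.

Please add a validation stage before drawing the histogram. Match loci by their flanks across independent pig assemblies, and measure every copy against the same mitogenome. Confirming that a locus exists elsewhere is insufficient, because its identity must agree too. Rebuild copies that run several points high from flank-anchored long reads. List any that remain uncorroborated separately, as unverified and possibly much older than they appear.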